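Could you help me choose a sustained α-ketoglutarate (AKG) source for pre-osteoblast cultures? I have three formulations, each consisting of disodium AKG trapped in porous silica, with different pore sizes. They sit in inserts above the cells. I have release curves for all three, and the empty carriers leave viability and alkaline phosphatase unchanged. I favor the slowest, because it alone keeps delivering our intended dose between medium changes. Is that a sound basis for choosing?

Yes, take the slowest forward. Choosing by release rate goes wrong when AKG is polymerized with a diol, because hydrolysis delivers that diol too. Hydrophobic 1,10-decanediol can then yield particles that suppress osteoblast differentiation. Your formulations hold a simple salt in silica, so slowing release introduces no diol.

Run a dose series alongside untreated cells, empty carrier and free disodium AKG at the same total dose. Measure alkaline phosphatase early and mineralization later, account for cell number, and keep the lowest dose that reliably improves both.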